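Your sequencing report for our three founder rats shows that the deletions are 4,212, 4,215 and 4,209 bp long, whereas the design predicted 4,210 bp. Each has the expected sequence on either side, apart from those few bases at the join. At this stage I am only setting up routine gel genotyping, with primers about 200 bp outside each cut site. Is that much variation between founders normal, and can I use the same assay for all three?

Yes, that variation is normal, and the same assay will work for all three. End joining after Cas9 cutting often loses or adds a few bases, so each founder gets a slightly different junction. Your primers are well clear of those changes, and all three deletions will give bands of about 400 bp that look identical on a gel.

The wild-type product from those primers is about 4.6 kb and won't amplify reliably in a routine PCR, so heterozygotes and homozygotes could look alike. Add a third primer inside the deleted region to give a wild-type band of about 600 bp with one of the outer primers. Start with 0.2 to 0.4 µM of each primer, 30 to 35 cycles and a 45 second extension with Taq, and run a 1.5 to 2% gel with wild-type, known carrier and water controls. If the bands compete badly, use two separate reactions.

Breed each founder to wild types as a separate line, and label carefully because the gel won't distinguish them. Founders can be mosaic, so transmission may be below 50%, and it's worth sequencing the junction in the F1 carriers you keep for breeding.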